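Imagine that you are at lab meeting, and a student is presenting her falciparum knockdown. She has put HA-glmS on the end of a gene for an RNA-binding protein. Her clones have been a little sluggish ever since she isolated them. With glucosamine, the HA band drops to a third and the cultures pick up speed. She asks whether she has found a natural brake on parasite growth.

Notice that the clones were sluggish before she added anything. That should make you wonder what the insertion did. If it tripled expression, then cutting the protein to a third only brings it back to normal, and her faster growth could be recovery from an excess. Her blot cannot tell us, because wild-type parasites have no HA to compare.

So she needs the parent, and she needs an antibody to the protein itself. She grows parent and independent clones, each with and without glucosamine, at least three separate times, and blots matched stages with a loading control. Untreated clone over untreated parent gives her B. Treated clone over untreated clone gives her r. Multiply them and you have W, the amount left compared with wild type. She also follows growth for three cycles or more, checking that the parent ignores glucosamine.

If B is high, W is near one, and growth moves back towards the parent's, overexpression is the likely story. Will your gene behave that way? The evidence is too thin to predict, so measure it.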